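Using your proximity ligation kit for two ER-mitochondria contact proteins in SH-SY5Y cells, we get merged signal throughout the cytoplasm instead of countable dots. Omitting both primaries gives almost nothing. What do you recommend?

Your signal is most likely saturated, with too much primary antibody producing so many products that they merge. Titrate both primaries at 2, 5 and 10 times your current dilution, aiming for tens of dots per cell. First check your existing slide at lower exposure in thin confocal sections, since overexposure and projections also merge dots.

Nonspecific primary binding is the other possibility, which omitting both antibodies doesn't test. Run each primary alone with both probes, and ideally a knockdown of one target. If either antibody looks diffuse by ordinary immunofluorescence, improve the blocking or replace it.

If specific signal remains crowded, shorten amplification by about a third, keeping the time identical across samples.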